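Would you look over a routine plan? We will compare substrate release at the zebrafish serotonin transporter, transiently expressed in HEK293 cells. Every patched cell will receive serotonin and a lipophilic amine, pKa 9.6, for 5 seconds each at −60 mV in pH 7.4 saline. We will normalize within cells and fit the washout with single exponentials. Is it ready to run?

Variable expression is the obvious concern with transient transfection, but your within-cell comparison takes care of it.

What it leaves unmatched is how easily the two substrates penetrate membranes. The more permeant of two ligands leaves a larger deposit behind, which resupplies the target after the rinse. Your amine could thus look slowly released merely because it keeps leaking from the cytoplasm and binding again.

The evidence from different labs is mixed, and for the fish protein this is only a suspicion, so build in a test before running. Move the whole experiment to pH 5.5 with 10 mM MES to cut the permeant neutral form, and confirm that serotonin responses hold up. Because a spurious tail can survive acidification, also switch each substrate, at five to ten times Km, straight into saturating blocker within 100 ms. Start with 100 µM cocaine, checking its speed on this transporter. It may eliminate the difference from serotonin altogether, so interpret only the slowness that remains.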